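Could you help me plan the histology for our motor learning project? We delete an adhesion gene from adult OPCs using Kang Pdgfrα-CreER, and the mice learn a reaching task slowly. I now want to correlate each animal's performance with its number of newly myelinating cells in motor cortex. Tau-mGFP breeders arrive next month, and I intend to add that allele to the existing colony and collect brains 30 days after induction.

The usual move is to keep a trusted driver and add the reporter, but this pair may leave you nothing countable to correlate. Kang is OPC-specific with Rosa26-YFP, yet with Tau-mGFP it can fill the cortex with GFP, early or late, even after just one tamoxifen dose.

First, cross your floxed allele and reporter to the separate, weaker Rivers Pdgfrα-CreERT2 line.

Second, since support for this caution is thin, examine a few brains at days 7 and 30 before training any cohorts. Include vehicle and Cre-negative controls, and require clearly separated cells.

Third, co-stain for PDGFRα to distinguish labeled OPCs, and confirm that their labeled fraction agrees between genotypes. Count a cell as myelinating only if it has internodes.

Fourth, assay deletion directly. With only about half of OPCs recombined, the phenotype may shrink.

Finally, test your existing Kang colony without Tau-mGFP. Put EdU in the water at 0.2 mg/mL from day 7 for about 24 days, check that almost every OPC is labeled, and relate EdU-positive, CC1-positive cell density to reaching performance.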